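Thin fungal threads spreading over nutrient-free agar turn yellow on the side facing a certain bacterium. On ordinary medium, the dense fungus hardly colours, possibly because the bacterial signal is spread among too many cells. An observer could wrongly decide that the signal cannot travel.

In yeast, an enzyme that performs well when tethered to fat droplets can deliver less once other enzymes are tethered there, probably for lack of room. In either case, measured performance seems to depend on who else shares the supply.

**Practice problem**

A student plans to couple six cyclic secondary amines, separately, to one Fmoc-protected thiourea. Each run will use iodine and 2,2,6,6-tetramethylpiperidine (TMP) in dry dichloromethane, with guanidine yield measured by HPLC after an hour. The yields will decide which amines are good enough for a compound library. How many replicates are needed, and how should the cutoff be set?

Before choosing statistics, check whether each candidate has its supply to itself.

| Role | Agar | Yeast | Coupling |
|---|---|---|---|
| Limited supply | Signal | Droplet surface | Carbodiimide |
| Intended user | A fungal cell | Best enzyme | Test amine |
| Rival | Other cells | Other enzymes | TMP |

If TMP takes a share, yields will read low, especially for the slowest amines. Replication would repeat that bias, and a cutoff could reject useful compounds.

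The suspicion has a firm basis, because hindered TMP does trap the carbodiimide when the partner is a morpholino NH, forming the major side products. Thinning out the rival, as on agar, would leave some competition. Substitute N-ethylmorpholine, which gives no stable adduct and, in large excess, increases morpholino yields without Fmoc loss.

For these six amines, first compare TMP with 10–20 equivalents of N-ethylmorpholine, adding the thiourea last. A neutral mass of thiourea + 107.16 Da would confirm trapping. If the substitution improves yields, repeat the N-ethylmorpholine runs, and set both replicate number and cutoff from those results.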